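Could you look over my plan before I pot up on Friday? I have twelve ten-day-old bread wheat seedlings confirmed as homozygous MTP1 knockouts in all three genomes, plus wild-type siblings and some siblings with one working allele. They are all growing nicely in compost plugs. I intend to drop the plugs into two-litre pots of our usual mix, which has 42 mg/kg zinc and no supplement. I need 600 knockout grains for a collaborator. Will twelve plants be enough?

In that mix, expect no grain from any of the twelve. Without MTP1, the nodes let surplus zinc reach the flowers, where it sterilises both sexes. Donor pollen will not help, and even soil with half your zinc can leave them without selfed seed.

On Friday, wash every trace of compost off the roots, because plugs carry zinc with them. Plant the knockouts and some wild types in sand and perlite, 1:1 by volume.

Feed three times weekly until ripe with just 0.005 µM ZnSO₄ in this base: 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES, pH 5.8.

Seed set should then match the siblings. The evidence is limited to a few plants of one cultivar, so check that pollen blackens with iodine just before flowering. If it doesn't, measure anther zinc before altering the feed. Keep your single-allele plants in compost as insurance.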